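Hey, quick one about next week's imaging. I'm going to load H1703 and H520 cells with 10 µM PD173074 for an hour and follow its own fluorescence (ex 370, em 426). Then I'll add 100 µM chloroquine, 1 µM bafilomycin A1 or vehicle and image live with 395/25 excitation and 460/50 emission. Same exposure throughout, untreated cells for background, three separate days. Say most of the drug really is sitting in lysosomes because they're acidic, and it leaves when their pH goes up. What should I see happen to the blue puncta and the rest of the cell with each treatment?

Your untreated background cells contain neither chloroquine nor bafilomycin, so any light from those compounds wouldn't subtract out. Bafilomycin absorbs well into the UV and should contribute nothing here. Chloroquine deserves more thought because it fluoresces and concentrates enormously in lysosomes. However, it absorbs mainly around 330–345 nm, and your excitation starts near 382 nm, so it is unlikely to replace the lost signal or screen out much light. A chloroquine-only well will confirm that.

Your drug's brightness could also change with pH or through quenching by chloroquine, so equal exposure doesn't guarantee equal signal per molecule. That limits converting intensity into drug amount, but hiding the release would require the remaining drug to brighten enough to offset most of it leaving. That is unlikely, and direct quenching by chloroquine wouldn't explain matching results with bafilomycin.

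You should therefore see the blue puncta fade markedly with both treatments, while vehicle cells stay punctate. Chloroquine should act within minutes because it buffers the lumen directly, and it may leave swollen, dim vacuoles. Bafilomycin should take roughly tens of minutes to an hour, since protons must leak out after the pump stops. The rest of the cell should show a faint, more even signal, perhaps with a temporary rise. Don't expect it to gain all the lost fluorescence, because released drug also escapes into the much larger volume of medium, so total cell signal will probably fall. Keep extracellular PD173074 the same across treatments and compare with vehicle at matching times to account for washout and bleaching.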